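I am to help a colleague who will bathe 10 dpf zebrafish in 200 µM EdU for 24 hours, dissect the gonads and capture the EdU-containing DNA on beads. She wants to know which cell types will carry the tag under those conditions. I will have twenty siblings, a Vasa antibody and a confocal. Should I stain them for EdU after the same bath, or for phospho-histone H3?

My first thought is that a tracer reports activity only if cells also incorporate it, and any added requirement can hide positives. T cells can likewise recognise normal tissue without making the cytokine being measured, probably because that takes stronger stimulation.

In these larvae, multiplying germ cells can stay EdU-negative beside labelled soma, possibly through poor incorporation. Laboratories differ, so anyone measuring their division should check against cell counts and amplified phospho-histone H3 staining.

But that error needs a gap between the signal and the thing wanted. She wants incorporation itself. A dividing cell that incorporates nothing is correctly negative for her purpose, whereas a mitotic marker says nothing about tagged DNA.

I'll use her exact bath, fix, run the usual click reaction with Vasa and DAPI, and report labelled germ cells and soma separately.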